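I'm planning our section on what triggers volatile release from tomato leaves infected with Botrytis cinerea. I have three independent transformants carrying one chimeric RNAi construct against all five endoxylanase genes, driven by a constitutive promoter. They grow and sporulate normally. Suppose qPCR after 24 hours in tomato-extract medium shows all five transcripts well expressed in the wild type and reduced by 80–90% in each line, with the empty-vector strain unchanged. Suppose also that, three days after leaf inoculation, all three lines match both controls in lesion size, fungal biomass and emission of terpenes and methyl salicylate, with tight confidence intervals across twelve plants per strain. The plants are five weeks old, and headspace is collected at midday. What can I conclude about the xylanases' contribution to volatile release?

Three independent lines agreeing with both controls makes an insertion effect or a vector artefact unlikely. Matching lesions and biomass mean that you are comparing similar amounts of infection, and the tight intervals argue against a large difference hidden by noise. Plant age and midday sampling influence emission, but apply equally to all strains.

Targeting all five genes deals with the obvious redundancy. Your knockdown was measured in tomato extract after one day, however, and the volatiles came from leaves after three. The constitutive promoter makes continued silencing plausible, but the extract is also an inducing environment of its own, and living tissue may drive the target genes differently. The reduction within lesions is therefore an expectation.

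Even if silencing holds, it matters what the remaining protein does. Xylanases digest wall xylan, but some fungal xylanases are also recognised directly by tomato immune receptors, independently of catalysis. Such perception can saturate at low concentrations. A fungus retaining 10–20% of its transcripts, and secreting stable protein against host cells for three days, could still deliver a full stimulus. Residual enzyme could likewise release enough wall fragments to sustain signalling.

Your result would then look the same whether xylanases were irrelevant or were important triggers present in excess. Unchanged lesions cannot separate those explanations, since necrosis has many other causes. More plants would only sharpen the same comparison, and measuring enzyme activity would not establish how much protein the receptors encounter.

I would write that lines with 80–90% lower endoxylanase transcripts in culture showed no detectable change in terpene or methyl salicylate emission at three days, and that this leaves the xylanases' contribution unresolved. Give the confidence intervals, and run qPCR on three-day lesions before describing the lines as silenced during infection. I am confident in that limited reading. Saturation by residual protein is only a possibility, but it is plausible enough that your section should not call the xylanases dispensable or exclude them as triggers.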